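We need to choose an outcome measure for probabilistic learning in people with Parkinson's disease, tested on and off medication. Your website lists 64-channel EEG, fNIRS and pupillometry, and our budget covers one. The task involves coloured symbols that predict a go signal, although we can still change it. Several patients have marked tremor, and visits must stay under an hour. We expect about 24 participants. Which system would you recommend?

I would choose EEG, with reaction time as a behavioural measure alongside it. It separates responses to the symbol from those to the go signal, so you can measure anticipation before any button press. Pupillometry is quicker to set up, but dopaminergic and anticholinergic drugs affect the pupil directly, which complicates your main comparison. fNIRS tolerates movement reasonably well, but is too slow to separate closely spaced events and is sensitive to levodopa's effects on blood pressure.

To stay within the hour, fit only 32 channels if the system allows. Budget 20 minutes for setup, 25 for the task with breaks, and ten for motor ratings and cleanup. Use two symbols predicting the go signal on 80% and 20% of trials, with about 100 presentations each and 1.5 seconds between symbol and outcome. Make them differ in shape, since Parkinson's can impair colour discrimination, and use new, counterbalanced symbols at each visit.

My primary outcome would be the difference between symbols in the contingent negative variation, measured around Cz over the last 500 ms before the go signal is due, with a high-pass of 0.05 Hz or lower. The cue P3 makes a useful secondary measure, but it too may track whether patients use the symbol to prepare. Medication could therefore change both without changing learning, so end each visit with a brief forced-choice test of knowledge. Evidence for the P3 is mixed, so check within patients in each state: compare symbols on trials matched for reaction time, then the fastest and slowest thirds of 80% trials. If matching removes the group's P3 difference and speed reproduces it, interpret it as cue use.

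Rest tremor at 4 to 6 Hz is faster than these slow waves and should largely average out. Support the arms, let patients respond with the less affected hand, and record an accelerometer channel to check that a medication effect is not just reduced tremor. Pilot three or four patients in both states, because dyskinesia on medication can be the bigger nuisance.

Counterbalance visit order and test at the same morning hour, usually after at least 12 hours of clinician-approved withdrawal (longer for long-acting agonists) or about an hour after dosing. With 24 people you can detect a within-person effect of about d = 0.6. If head movement ruins the pilot recordings, switch to fNIRS with a blocked design.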